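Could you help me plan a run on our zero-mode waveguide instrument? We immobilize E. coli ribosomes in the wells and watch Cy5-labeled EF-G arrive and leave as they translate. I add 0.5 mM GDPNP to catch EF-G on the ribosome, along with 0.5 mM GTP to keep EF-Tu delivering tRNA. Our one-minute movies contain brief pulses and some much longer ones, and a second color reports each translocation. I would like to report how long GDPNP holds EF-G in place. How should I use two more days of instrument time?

Spend them varying the GDPNP:GTP ratio, because the long pulses may have no single lifetime. EF-G appears to escape a stall by exchanging GDPNP for GTP while still on the ribosome. Each time it captures another GDPNP instead, the stall continues. More movies of your present mixture would only sharpen a number that could change severalfold in another.

1. Keep total nucleotide at 1 mM, with 0.1, 0.5 and 0.75 mM GDPNP and GTP making up the rest. Add a GTP-only control.

2. Estimate the longest dwell from τ ≈ τ0(1 + aR), where R is GDPNP:GTP, 1/τ0 is the analog's dissociation rate, and a is its relative capture efficiency. With a = 1, your richest mixture doubles the present lifetime. This guide is unvalidated, so allow another factor of two.

3. Measure bleaching inside the wells, and lower the power until the dye lasts about ten times that dwell. Otherwise, correct with 1/τ = 1/τobserved − 1/τbleach, since bleaching can flatten the trend. Record for several minutes and treat truncated pulses as censored.

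4. Use your second color to select pulses that produce translocation, timing each from the step to departure. Unproductive visits would dilute the slow fraction.

5. Fit each mixture by maximum likelihood to p(t) = (f/τslow)exp(−t/τslow) + ((1−f)/τfast)exp(−t/τfast). Above all, give each its own τslow and slow fraction f. Do not set f to the analog fraction.

6. Compare the trends. If only f rises, the data fit departure with GDPNP still bound. If τslow also rises, exchange is supported, and each lifetime should be reported with its ratio. Inspect long pulses for gaps that could mean a second EF-G replaced the first.

7. Finish with whichever mixture yields the most complete long pulses per movie.

Describe any exchange as inferred from kinetics, since you are not watching the nucleotide itself.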